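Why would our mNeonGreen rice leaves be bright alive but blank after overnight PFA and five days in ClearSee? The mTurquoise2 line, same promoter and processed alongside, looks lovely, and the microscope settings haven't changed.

Most likely it's the protein. In rice blades, mTurquoise2 survives fixation and ClearSee well, whereas mNeonGreen can lose its signal even with long fixation or surface scraping.

I'd image it live. Scrape the adaxial surface of a 4 cm piece two or three times with a razor, keeping it wet, and mount in PBS, scraped face towards the objective. Fresh sections also work, or immunostain with an anti-mNeonGreen antibody, since anti-GFP won't recognise it.

If you need cleared tissue, switch to mTurquoise2, tdTomato or mClover3. The last needs scraping, then three hours of fixation under cycled vacuum.

The cause of the loss is uncertain, so before recloning, image one piece live, after fixing and washing, and after one and five days of clearing.

1. If it fades during fixation, check that your PFA is fresh, methanol-free and at pH 7.4, because mNeonGreen is more acid-sensitive.
2. If it fades in ClearSee, try buffered glycerol, and wash your blank leaves overnight in PBS in case the loss is reversible.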